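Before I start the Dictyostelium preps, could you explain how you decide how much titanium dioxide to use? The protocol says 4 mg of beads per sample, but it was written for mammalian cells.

I'd size the beads to the expected load of phosphorylated material and confirm with a small titration. Dictyostelium has several hundred micromolar IP6, roughly ten times the mammalian level or more, plus abundant IP7 and IP8. Nucleotides and polyphosphate compete for the beads too, although the cells' smaller volume partly offsets all this.

As a starting estimate, use 4 mg for up to about five million vegetative cells, or 8 to 10 mg per ten million. To check that in your hands:

- Make one extract in cold 1 M perchloric acid from your most demanding condition. Include starved or stationary cells if you'll study them, since polyphosphate rises considerably.
- Divide it into normal sample equivalents and add 2, 4, 8 or 16 mg of beads, prewashed in water and then acid.
- Rotate for 15 to 20 minutes at 4 °C, spin and save the supernatants. Wash the beads in cold acid and elute twice with about 2.8% ammonium hydroxide.
- Treat each saved supernatant with fresh beads, then compare the first and second captures by PAGE with toluidine blue.

Choose the smallest amount that leaves essentially no IP6, IP7 or IP8 for the second capture, and add about 50% as a margin. Check that their ratios have leveled off too, because saturated beads can skew the composition. If 16 mg isn't enough, use fewer cells or do two rounds of binding. A huge excess mostly makes washing and elution harder, so scale those volumes with the pellet.

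Wash the cells in a phosphate-free buffer before extraction, since carryover from KK2 or HL5 uses up binding capacity. Keep the acid steps cold and brief to protect the pyrophosphates.

If you only need to see IP6, IP7 and IP8 on a gel, you may not need beads at all, as neutralized Dictyostelium extract can be loaded directly. They're worth using for dilute samples, minor species or mass spectrometry.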